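Anyone mixing four plasmids in one tube would expect them to work in the same cells. Yet many cells expressing one lack detectable expression of another, and nobody knows why. A single marker therefore exaggerates how completely the culture was reached.

Anatomists meet a similar shortfall when tracing cortical neurons that project to lower brain regions. Small injections skip the earliest-born group, which then drops out of its class. Both trust a coverage that was never measured.

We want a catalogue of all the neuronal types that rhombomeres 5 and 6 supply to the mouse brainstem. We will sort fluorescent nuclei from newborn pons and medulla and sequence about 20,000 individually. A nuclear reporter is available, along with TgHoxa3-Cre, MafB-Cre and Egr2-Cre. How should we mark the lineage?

A catalogue built from marked cells silently omits whatever the mark misses. The driver is our tracer, and an unreached territory would be our earliest-born group: its cell types would be credited to other segments, however deeply we sequenced.

Sort with MafB-Cre, which covers all of r6. TgHoxa3-Cre reaches r5 and rostral r6 but misses caudal r6. Cross all three drivers separately to the reporter, and verify their limits at E11.5, taking the r5/r6 border from Egr2-Cre. Types labelled by all three indicate r5, and those lacking only Egr2-Cre label indicate rostral r6. Treat types labelled by MafB-Cre alone as candidates for caudal r6, after excluding microglia and late Cre expression.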